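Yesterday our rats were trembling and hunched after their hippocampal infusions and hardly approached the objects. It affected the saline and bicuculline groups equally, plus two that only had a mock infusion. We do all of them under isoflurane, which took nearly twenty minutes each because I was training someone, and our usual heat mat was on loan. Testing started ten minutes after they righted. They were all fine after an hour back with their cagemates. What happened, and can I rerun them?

They were most likely hypothermic, with residual isoflurane adding to it. Twenty minutes without heat can cool a rat substantially, and shivering that resolves with huddling fits well. The mock infusions argue against the drug or the infusion itself.

You can rerun them:

1. Record the episode, tell your vet or welfare officer, and exclude the whole session.
2. Wait about a week, checking weight and implants. Rehabituate them to the empty arena once or twice, since they may now find it aversive, and use new objects.
3. Use a thermostatic mat, keep rectal temperature near 37 °C, and recover them in a partly warmed cage.
4. Keep anaesthesia under ten minutes, at about 1.5 to 2% for maintenance. Load the lines beforehand and let your trainee practise on a spare cannula.
5. Start at a fixed interval, around 15 to 20 minutes after righting, provided they are walking and grooming normally. Bicuculline is short acting, so avoid waiting much longer.

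Try the two mock rats first. If they are warm but still sluggish, suspect the anaesthetic and move to awake infusions after several days of handling, if your protocol allows. Check that it also covers the extra infusion.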